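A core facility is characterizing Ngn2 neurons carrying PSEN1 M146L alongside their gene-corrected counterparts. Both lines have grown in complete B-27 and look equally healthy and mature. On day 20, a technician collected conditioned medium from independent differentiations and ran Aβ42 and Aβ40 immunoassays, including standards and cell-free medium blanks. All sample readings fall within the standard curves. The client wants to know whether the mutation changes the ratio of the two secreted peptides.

Amyloid secretion can be measured in complete medium, so these samples suit the client's question.

**Question 1. When would this culture medium put a comparison of these lines at risk?**

It would matter if the endpoint were spare respiratory capacity or oxidative stress. Complete B-27 contains antioxidants that probably relieve the stress in presenilin-mutant neurons, allowing their respiration to look normal. For that work, the primary condition should be B-27 minus antioxidants from day 5 in both lines. Measurements belong on days 12 and 20, because a respiratory deficit may appear only at the later age with Ngn2 alone, versus the earlier one with miR-9/9* and miR-124. Not every laboratory sees this effect, so anyone studying respiration should verify it against parallel wells in complete B-27.

**Question 2. Does the facility need to grow new cultures?**

It does not. The technician measured secreted peptides. Presenilin is the catalytic subunit of γ-secretase, and its mutations can directly alter how the amyloid precursor is cut. Detecting that change does not require exposing an oxidative vulnerability. Repeating the cultures with fewer antioxidants would cost weeks and address a question the client has not asked.

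**Question 3. How should the technician reach an answer?**

First, fit each peptide's standard curve and confirm that duplicate readings agree. Next, convert the signals to concentrations, account for the medium blank, and correct for dilution. Express both peptides in the same units and divide Aβ42 by Aβ40 for each culture well. Cell number largely cancels because both peptides came from the same cells. Average the wells within each line and differentiation, then compare mutant with corrected neurons using differentiations as the replicates. Finally, report the difference with its confidence interval, the individual peptide concentrations, the medium and the collection period. A reproducibly higher ratio can be read as a shift toward Aβ42.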